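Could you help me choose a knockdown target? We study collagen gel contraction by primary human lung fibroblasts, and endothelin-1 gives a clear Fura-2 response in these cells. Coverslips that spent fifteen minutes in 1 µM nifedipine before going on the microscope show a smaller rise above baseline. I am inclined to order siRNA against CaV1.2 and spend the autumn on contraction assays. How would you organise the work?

Hold the order, because even 1 µM nifedipine can itself raise Ca²⁺ in lung fibroblasts. An elevated baseline or drained stores could explain your smaller response. Evidence for this is limited, so check your cultures.

First apply 50 mM KCl, replacing equimolar NaCl, followed by endothelin-1. If only endothelin-1 works, CaV1.2 is an unlikely target. Otherwise, image fresh coverslips for two drug-free minutes and throughout ten minutes of nifedipine or vehicle. If nifedipine raises Ca²⁺, test an unrelated blocker likewise. Order the siRNA once a blocker that does nothing alone reduces both responses.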